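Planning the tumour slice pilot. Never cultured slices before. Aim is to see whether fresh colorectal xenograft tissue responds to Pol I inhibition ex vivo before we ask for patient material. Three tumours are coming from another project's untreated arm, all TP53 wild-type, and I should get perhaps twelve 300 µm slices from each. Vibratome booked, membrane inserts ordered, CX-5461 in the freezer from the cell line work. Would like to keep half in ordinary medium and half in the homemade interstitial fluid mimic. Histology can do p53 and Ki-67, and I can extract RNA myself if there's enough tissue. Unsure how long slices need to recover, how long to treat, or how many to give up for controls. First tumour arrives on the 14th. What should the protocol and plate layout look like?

I'd let the slices recover overnight, treat for 24 hours and use 47S pre-rRNA and p53 as the main readouts, since Ki-67 may barely move that soon. Run every condition on each tumour, giving three biological replicates.

Check your mimic's glutamine. At around 0.4 mM or below, 1 µM CX-5461 may not induce p53, and without glutamine it may not even lower 47S. Include 10 µM from the start, as it can restore both in cultured cells, though slices may differ.

Allocate the twelve slices like this, spreading cutting depths across groups:

- Fix two immediately as your baseline.
- Put five in a six-well plate of ordinary medium, one per insert. Two get vehicle, one gets 1 µM, one gets 10 µM and one is fixed at dosing to show how well it recovered.
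- Put five in an identical plate of mimic.

For each tumour:

- Collect into ice-cold medium and start cutting within an hour. Trim necrosis, embed in 4% low-melting agarose and cut in cold HBSS, starting around 0.2 mm/s.
- Culture at 37 °C and 5% CO₂ over about 1.1 ml of the assigned medium with antibiotics, leaving the top exposed to air. Match serum between media.
- Next morning, replace with medium containing vehicle or CX-5461. The usual stock solvent is 50 mM NaH₂PO₄, pH 4.5. Refresh both plates after about eight hours if the mimic is low in glucose.
- At harvest, halve each slice. Snap-freeze one half for RNA and fix the other flat in formalin overnight, between biopsy pads.

Use human-specific 5′ ETS and reference primers, because the stroma is mouse. Compare the two vehicle groups first, as the mimic alone may shift 47S. Ask for H&E too, and score only viable tumour.

If only 10 µM lowers 47S and raises p53, try 3 µM on the next tumour. If the controls deteriorate, shorten recovery to two hours and treatment to six. With fewer slices, drop the recovery controls first, and with extras, add BMH-21, since CX-5461 also induces p53 through DNA damage. Stain for γH2AX to check for that, especially at 10 µM.

Before the 14th, test your frozen drug on cells at both doses in both media and practise cutting and extracting RNA from spare tissue. Getting intact slices from soft xenografts is usually the hardest part.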